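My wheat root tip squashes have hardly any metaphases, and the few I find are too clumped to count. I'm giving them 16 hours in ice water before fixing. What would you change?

I'd lengthen the ice water treatment to 24 hours first, since 16 can leave wheat chromosomes long and tangled. With so few metaphases, though, check root vigour too, because cold only collects cells that are already dividing.

1. Germinate on moist, not flooded, paper at 22 to 25°C and cut roots at 1 to 2 cm. A few days at 4°C after soaking evens out germination.
2. Put roots straight into prechilled water, in vials buried in ice in the fridge. Compare 20, 24 and 28 hours on one batch.
3. Blot and fix in fresh 3:1 ethanol and acetic acid for at least a day.
4. Stain in 1% acetocarmine for about an hour, or use Feulgen after 10 minutes in 1 M HCl at 60°C, which also softens the tissue.
5. Remove the cap and use only the next millimetre, in 45% acetic acid. Tap the cells apart, warm without boiling, and press hard without sliding the coverslip.

Your slides will tell you what to adjust. Few dividing cells at any stage means poor roots or the wrong tissue, long chromosomes mean too little pretreatment, and short but heaped ones mean insufficient softening or pressure.

If cold still disappoints, try 0.05% colchicine for three hours at room temperature, handling it as toxic, or nitrous oxide at 10 atmospheres for two hours if you have a chamber.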